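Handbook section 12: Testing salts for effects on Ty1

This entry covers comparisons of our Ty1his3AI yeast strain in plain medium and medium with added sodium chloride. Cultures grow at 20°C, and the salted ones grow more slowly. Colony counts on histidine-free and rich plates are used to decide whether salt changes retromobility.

Conventional fluctuation tests run to saturation, which here can depress apparent rates about sixfold and conceal treatment effects.

1. Inoculate 5,000 cells/mL from 30°C starters, to limit preexisting events.
2. Harvest each condition in mid-exponential phase, near 10⁷ cells/mL, giving salted cultures longer. This matches doublings at about eleven.
3. Plate at once, because the His+ fraction shrinks with doublings during regrowth, even at 30°C.
4. Repeat key comparisons at another density, because the size of the bias is not established for every background.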